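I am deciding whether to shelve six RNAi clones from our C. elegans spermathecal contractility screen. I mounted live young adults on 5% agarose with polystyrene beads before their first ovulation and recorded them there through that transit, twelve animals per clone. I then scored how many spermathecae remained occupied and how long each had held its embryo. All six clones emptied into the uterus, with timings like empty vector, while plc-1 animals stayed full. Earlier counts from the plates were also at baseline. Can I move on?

Your worms were already held still on the pads when they ovulated, and that makes these negatives informative. Normal occupancy can mislead when it comes only from animals that crawled until they were killed, since body movement may help a weak spermatheca empty. Such knockdowns can go on to fail under immobilization. Yours had no help from crawling and still delivered their embryos on time, so you can take the result at face value and shelve the six clones.

Write it up in the usual way. Tabulate completed and failed transits for each clone, compare them with empty vector by Fisher's exact test, and give the timings and plate counts beside them. Successful vector transits show that the mounting was tolerated, and the plc-1 animals show that you could detect trapping.

State the ordinary limits. The chance of seeing no failures in twelve animals is (1 − p)^12, or about 1% for a true failure rate of 30%, although rarer defects could escape. RNAi may also be incomplete. Record that no defect was detected, and move on to your hits.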